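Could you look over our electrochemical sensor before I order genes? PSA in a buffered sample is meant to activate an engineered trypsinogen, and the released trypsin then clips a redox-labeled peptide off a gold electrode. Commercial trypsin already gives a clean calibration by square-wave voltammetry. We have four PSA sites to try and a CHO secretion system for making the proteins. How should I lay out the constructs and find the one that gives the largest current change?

The usual design swaps the native propeptide for the new site, but that can cost you both expression and much of the activity after activation, perhaps three quarters for trypsin. Your electrode only reports active trypsin, so it cannot distinguish a poor site from a poor scaffold.

Keep the full acidic propeptide instead. Order each gene as signal peptide, native propeptide, PSA site, mature trypsin and C-terminal tag. Position the site so that PSA leaves the exact mature N-terminus, shedding everything upstream.

Support for this layout comes from few constructs, so also make one version without the propeptide and compare yield and activity per milligram separately. If both drop, the scaffold is the likely reason.

Set the incubation from time courses with and without PSA, expecting hours. Measure activated over untreated Vmax in solution, then compare the best candidates on electrodes against PSA-free blanks. Verify processing by immunoblot and N-terminal sequencing.

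Finally, challenge the sensor with your real sample matrix. Enterokinase will still trigger this construct, and serum inhibitors can block PSA.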